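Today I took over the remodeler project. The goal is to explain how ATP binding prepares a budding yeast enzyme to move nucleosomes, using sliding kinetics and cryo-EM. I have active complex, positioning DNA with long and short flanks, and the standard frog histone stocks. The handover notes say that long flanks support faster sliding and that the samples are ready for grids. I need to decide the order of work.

The biggest decision is which histones to use. Yeast histones differ from vertebrate ones, and a mismatch can cost tens of times in speed and hide the very rearrangement I am after. The flank result offers no reassurance, because that regulation can persist on either substrate.

1. I'll build matched nucleosomes first. For INO80, that means yeast H2A, H2B and H3, with Xenopus H4 standing in for the hard-to-produce yeast protein. For another remodeler, that shortcut needs checking against a small batch containing all four yeast histones.

2. I'll put yeast and frog octamers on the same DNA and compare single turnovers, starting with 10 nM nucleosomes and 40 nM enzyme and confirming saturation.

3. I'll make the rise slow enough to sample, since the matched reaction could finish in seconds at 30°C. Both substrates will run at 10°C, or with ATP cut from 1 mM to about 80 µM.

4. I'll fit the remodeled fraction to y = p + (y0 − p)exp(−kt), with starting value y0, plateau p and rate constant k.

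5. If the rates differ, I'll exchange H2A–H2B and H3 separately and see whether their fold effects multiply to the whole difference. For INO80, each is worth roughly sevenfold, so one exchange is insufficient.

6. I'll image the matched complex with and without ADP/BeFx, comparing nucleotide occupancy, lobe closure, DNA unwrapping and module density. I'll classify the pooled particles and trace each back to its condition. Good particles missing a module's density stay in, as they could be the activated ones.

This reasoning rests on one remodeler and artificial positioning DNA, so my own rate comparison matters. Weak density with an analog only suggests mobility, and cannot show that mobility causes faster sliding. The frog stocks remain useful for flank dependence, but any unchanged structure obtained with them speaks only for that substrate.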